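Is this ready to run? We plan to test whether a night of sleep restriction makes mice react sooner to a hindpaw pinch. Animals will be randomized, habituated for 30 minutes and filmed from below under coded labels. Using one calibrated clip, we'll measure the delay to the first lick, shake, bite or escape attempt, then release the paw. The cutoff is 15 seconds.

Observer bias would be most people's first concern, and the coded videos deal with it.

Pinch scores can have a less obvious weakness. When several behaviors share a stretch of time and only one is counted, growth in another can push the score down. Mice with heightened pain sometimes lick less over a minute of pinching, probably because shaking occupies them, and so appear to be protected.

For that to happen, an uncounted response has to use up time before the trial ends. Yours stops at the first response of any of those kinds. A mouse that shakes instead of licking stops the clock just the same, so there is nothing to be crowded out.

Run it as written. Compare latencies between the groups, treating any mouse that reaches 15 seconds without responding as censored at the cutoff.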